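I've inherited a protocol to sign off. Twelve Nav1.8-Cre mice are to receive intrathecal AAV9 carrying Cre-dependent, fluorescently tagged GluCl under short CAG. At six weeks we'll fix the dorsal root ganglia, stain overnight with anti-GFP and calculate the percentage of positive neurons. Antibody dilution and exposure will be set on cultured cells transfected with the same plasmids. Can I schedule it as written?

I notice that detection will be tuned in one kind of sample and used in another. A generous test sample proves that the reagents work, but says little about whether the real one holds enough target. If it doesn't, positives and negatives overlap, and no choice of cutoff cleanly divides them.

The cultures are my generous sample. These constructs can show up in a dish yet be too dim to score in ganglia four to six weeks after injection, even with an antibody. A tag on a membrane channel probably just doesn't accumulate as soluble GFP does. There are no paired counts to size the error, but I'd probably report too few neurons, having used up the cohort.

I'll rewrite the readout as in situ hybridisation for the tag mRNA, and have the RNAscope kit, a matching eGFP probe and both control probes here before any mice are culled. Fixed cryosections will get peroxide and protease, two hours' hybridisation at 40°C, amplification and a neuronal costain. I'll lock the imaging settings, score at least 300 neurons each, and count only those above the negative-probe mean plus two standard deviations. The injection list also needs Cre-negative littermates, given identical viruses, so that I can quantify leak.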